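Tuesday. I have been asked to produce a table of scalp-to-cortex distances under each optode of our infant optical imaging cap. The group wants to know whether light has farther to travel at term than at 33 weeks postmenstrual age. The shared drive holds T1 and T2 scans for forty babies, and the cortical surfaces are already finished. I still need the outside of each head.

Every distance starts at the scalp, so a local error there becomes a wrong depth. I could feed Betsurf both contrasts, but in newborns adding T2 can nearly double the mean scalp error, even at term. I'll threshold T1 automatically instead, maximising w0 × w1 × (m0 − m1)², with w the voxel fractions and m the mean intensities on either side. Then I'll fill the mask in three planes and take its boundary. T1-only Betsurf will be my comparator. Since the evidence is limited, I'll check both against a few tracings, letting the worst errors decide if the means are close.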